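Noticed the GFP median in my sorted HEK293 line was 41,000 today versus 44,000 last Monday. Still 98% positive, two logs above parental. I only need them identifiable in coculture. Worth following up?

No. A 7% shift is ordinary day-to-day variation, and at 98% positive and two logs above parental, your cells will be easy to identify. Go ahead with the coculture.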